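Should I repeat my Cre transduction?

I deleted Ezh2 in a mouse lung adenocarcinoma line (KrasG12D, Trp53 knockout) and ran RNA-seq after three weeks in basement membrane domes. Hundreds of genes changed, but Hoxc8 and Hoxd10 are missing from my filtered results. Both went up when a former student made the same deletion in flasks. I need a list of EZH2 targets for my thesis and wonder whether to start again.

Your cells grew in domes and your predecessor's grew in flasks, which could explain the whole discrepancy. Ezh2-null lung tumoroids still carry H3K27me3 over Hox and other developmental regulator promoters. Their Hox genes remain silent, as they do in tumors, even though monolayers derepress them. Another round of Cre is unlikely to alter that.

First, reset your expectations to tumoroid behavior and look for shifts in lineage genes, particularly a rise in Foxp2.

Second, open the unfiltered matrix. If Hox counts are near zero in both groups, report the genes as not expressed and leave their fold changes uninterpreted.

Third, blot for EZH2 and bulk H3K27me3. If the protein is gone and the mark is strongly reduced, keep your cultures.

Fourth, add flask cultures and sorted tumor cells if you can, with a cell cycle measurement such as EdU labeling. Give each system its own knockout-versus-control contrast, because merging them can average away opposing effects.

Fifth, run H3K27me3 ChIP-seq or CUT&RUN on the domes. Your thesis shortlist consists of genes that lose a peak, or at least half its signal, and rise in both domes and tumors at log fold change above 0.5 and FDR below 0.05. Without tumor data, call it provisional.

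Sixth, do a rescue. Wild-type EZH2 should suppress targets that depend on methylation, and an inactive mutant should fail to.

Finally, test any resulting drug idea, such as BET inhibition, in 3D and in animals, since a monolayer assay could overlook it.

Be cautious in your discussion chapter. Maintenance by EZH1 in slowly cycling cells is only a hypothesis, and domes and flasks usually differ in medium too. The pattern comes from this one model and needs fresh checking for other tissues, EZH2 inhibitors, or loss of Eed or Suz12.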